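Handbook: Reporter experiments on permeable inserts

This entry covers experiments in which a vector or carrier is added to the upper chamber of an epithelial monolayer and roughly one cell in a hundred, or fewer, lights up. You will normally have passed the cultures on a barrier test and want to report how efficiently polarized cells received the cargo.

1. Fix on the membrane, stain nuclei, ZO-1 and E-cadherin, and mount with a spacer. Height matters because susceptible, unpolarized cells can rest on a sheet that passes every barrier test.
2. Acquire full-height confocal stacks in preselected fields, at steps of 1 µm or less. Projections and flow cytometry merge the layers, while counting the uppermost cells enriches for the wrong ones.
3. Trace the sheet with the reporter hidden, so that brightness cannot sway you.
4. View each positive in XZ and YZ. Integrated cells share their neighbors' nuclear level and junctional belt, whereas overlying cells sit above it. Log doubtful cells and those at edges or gaps apart.
5. Report 100 × integrated positives / all integrated cells, with overlying cells listed separately. Aim for 100 integrated positives, which gives about ±20% relative precision.
6. Compare overlying cell numbers with unexposed inserts, image earlier times and search apical washes before dismissing anything. Epithelia can expel cells after true entry.

Do not exclude superficial cells from deliberately stratified cultures, where they are the target.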